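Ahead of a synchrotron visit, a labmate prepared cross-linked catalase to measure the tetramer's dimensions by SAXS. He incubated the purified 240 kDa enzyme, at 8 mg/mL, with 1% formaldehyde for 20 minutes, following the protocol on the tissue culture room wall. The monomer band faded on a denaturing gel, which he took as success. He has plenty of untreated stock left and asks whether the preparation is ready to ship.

The sample should be remade. Monomer disappears whether subunits join within a tetramer or tetramers join each other, so his gel cannot establish success. A dose that cells tolerate can aggregate an isolated enzyme in under 10 minutes, pushing its measured size and mass upward.

The decisive correction is to substitute an NHS ester such as BS³. He can expect nearly unaltered scattering at 1-10 mM for up to 60 minutes. He should dissolve the powder just before adding it, using an amine-free buffer such as HEPES at pH 7.4.

Multiplying the reagent's millimolar concentration by the mass in kDa and dividing by mg/mL gives the molar excess. A 1 mM starting dose is thus 1 × 240 / 8, or thirtyfold per tetramer. Diluted stock would need less.

Next he should withdraw aliquots at 10, 30 and 60 minutes, quenching each in 20-50 mM Tris, pH 8. Running them beside untreated enzyme on a denaturing gel will reveal the earliest time with sufficient linkage.

If BS³ cannot arrive in time, 0.1% formaldehyde (33 mM) largely maintains shape for about 20 minutes. He should quench by then with 500 mM Tris, pH 8, and load the gel without heating. Weak linkage would be a reason to find another reagent rather than add more.

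At the beamline, he should subtract matched buffers and superimpose treated and untreated profiles. Any condition that gains intensity below roughly 0.5 nm⁻¹ or loses definition in its oscillations fails. A q⁻⁴ rise points to big, dense aggregates. The crystal structure alone is an insufficient reference, because his stock may contain oligomers already.

These recommendations draw on only a handful of proteins near his concentration. Gel filtration of the old batch, methanol-free formaldehyde and glutaraldehyde are all unproven remedies. Finally, BS³ can cost up to half the enzyme's activity despite preserving its outline, so any functional claim needs a separate assay.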